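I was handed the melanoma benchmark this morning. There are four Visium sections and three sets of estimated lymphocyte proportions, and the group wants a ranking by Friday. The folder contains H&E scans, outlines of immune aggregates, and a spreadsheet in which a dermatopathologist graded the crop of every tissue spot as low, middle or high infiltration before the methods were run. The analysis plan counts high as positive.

What I need to settle first is what a negative label means here. When the only reference is a few hand-drawn regions, negative just means that nobody drew there. Whole infiltrates can sit in that remainder, and a method loses points for finding them. In that case I would want the disagreements regraded blind, mixed with control spots, before I trusted a ranking.

But the spreadsheet has a grade for every tissue spot, assigned before any predictions existed. A spot marked low was examined and judged low. An aggregate left out of the outlines would still have had its crops graded, so there is no unexamined remainder and no reason to arrange an extra review.

I will join the grades to the estimates by section and barcode, code high as positive and the other two grades as negative, and calculate AUROC and average precision for each method on each section. Friday's report will give the ranking with the section-level scores beside it, since four sections is a small sample.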